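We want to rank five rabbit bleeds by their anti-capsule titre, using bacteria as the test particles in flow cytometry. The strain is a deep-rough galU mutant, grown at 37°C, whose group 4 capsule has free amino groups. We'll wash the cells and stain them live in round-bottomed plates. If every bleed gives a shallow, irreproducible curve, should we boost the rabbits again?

Look first at the decision to keep your test material in its native state. People often do that because they expect processing to ruin recognition, although an abundant target can remain quite recognisable in a dead specimen. Pharmacologists meet this with pigmented rat eyes: fresh dissection smears drug-laden pigment onto the retina, while a short formalin soak allows cleaner separation with little drug lost.

Live staining is your fresh dissection. It can give feeble, fluctuating signals with this kind of strain, so good sera could look poor and the rabbits be boosted for nothing.

Try fixing the bacteria before they meet any wash or serum. Polyclonal antibodies still bind well, and formaldehyde probably uses the capsule's amino groups to stitch it to the surface. After one gentle spin, suspend at 2 × 10^7 cells/mL in PBS with 0.5% formalin and no BSA. Mix overnight at room temperature, wash, and titrate each bleed from 1:500 to 1:10,000, including preimmune serum and polymer-negative cells.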